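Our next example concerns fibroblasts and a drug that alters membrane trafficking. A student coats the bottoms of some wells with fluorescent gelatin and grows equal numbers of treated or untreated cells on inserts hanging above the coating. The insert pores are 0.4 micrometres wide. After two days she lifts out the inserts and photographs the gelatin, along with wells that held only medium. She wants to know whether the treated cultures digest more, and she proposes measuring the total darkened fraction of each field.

Is one total good enough? When cells sit directly on gelatin, it often isn't. They digest what lies beneath them while released protease acts farther away, so we count the two separately and check for migration trails. But these fibroblasts never touch the gelatin, and they cannot crawl through those pores. Any digestion they cause comes from released material.

Her plan is therefore right. She should fix one threshold, divide dark area by field area, subtract the medium-only value, and compare treatments across at least three independent experiments.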